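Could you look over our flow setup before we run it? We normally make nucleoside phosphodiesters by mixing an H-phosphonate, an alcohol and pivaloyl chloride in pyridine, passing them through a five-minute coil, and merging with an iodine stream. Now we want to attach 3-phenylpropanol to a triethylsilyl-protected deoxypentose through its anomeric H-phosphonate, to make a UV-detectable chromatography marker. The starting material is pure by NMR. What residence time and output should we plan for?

Replace pyridine with 2,6-lutidine in every feed, including the iodine stream. Pyridine can displace activated phosphorus from your reactive sugar, producing substantial N-glycosyl pyridinium salt, whereas lutidine's bulk discourages this. Nobody has established whether a short, cold passage in pyridine would escape the problem.

Coupling will now take about a day, so collect the mixed feeds in a dry stirred flask and monitor by ³¹P NMR. Once it finishes, oxidise at 0 °C for an hour. Plan on roughly 40%, but confirm that on a small batch, because your sugar is untested.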